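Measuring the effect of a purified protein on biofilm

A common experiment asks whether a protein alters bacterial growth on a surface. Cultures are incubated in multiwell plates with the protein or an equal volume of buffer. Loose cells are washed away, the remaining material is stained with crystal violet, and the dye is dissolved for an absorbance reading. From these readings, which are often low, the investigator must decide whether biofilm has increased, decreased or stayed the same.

It seems natural to give the treated cultures their own blank of sterile medium plus protein. However, that blank can stain more heavily than a culture containing the same protein. Subtracting it then removes signal that was never there and creates false inhibition, particularly in thin biofilms. The likely explanation is a dye-binding protein coat that bacteria degrade or compete with. Neither this mechanism nor the frequency of the problem is established, so examine each system as follows.

1. Put four groups on every plate: cultures with protein (Cp), cultures with buffer (Cb), sterile medium with protein (Sp) and sterile medium with buffer (Sb). Handle them identically and average replicate wells.

2. Plot all four before any correction. Confirm that Cb clearly exceeds Sb, or there is too little biofilm to reveal inhibition.

3. Use Sb as the blank for both cultures. Their difference is then D = Cp − Cb, which you should test across independent experiments.

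4. Report each protein's interference, I = Sp − Sb, as a separate result.

5. Compare Sp with Cp. If Sp is clearly higher, it cannot be the culture's background. Do not subtract it, and do not hide the resulting negatives by setting them to zero. A lower Sp does not establish that the background is additive.

6. Bracket the effect. If a fraction f of the interference remains in cultures, the true effect is D − fI. For f between zero and one, it lies between D − I and D, apart from sampling error.

7. Interpret D. Report a value near zero as no detectable change in staining, and disclose the interference. A positive value below I may be an artefact, whereas extra dye retention cannot explain a clearly negative value. Resolve ambiguity by microscopy or viable counts of attached cells.

The choice of blank matters little when I is negligible beside the effect of interest. Separate blanks are also valid once the background has been shown to be equal with and without cells.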